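When does "no different from control" mean "no effect"? Variants of the enzyme EZH2 are scored by the methyl marks they restore to cells lacking it. Cells given empty vector seem a natural zero, yet retain extra marks, possibly because a related enzyme steps in. Against them, a weakly active variant can score nothing.

Likewise, shaving and scrubbing horse skin can leave microscopic ulcers, so an irritating injection may look no worse than saline. In both cases, the comparator has already moved in the direction being tested.

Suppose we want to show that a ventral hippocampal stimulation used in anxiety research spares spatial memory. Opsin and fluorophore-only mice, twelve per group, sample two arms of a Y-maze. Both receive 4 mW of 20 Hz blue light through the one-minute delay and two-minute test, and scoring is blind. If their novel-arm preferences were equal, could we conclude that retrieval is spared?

The only reference group undergoes a substantial procedure while being measured. If that procedure lowers the score, it consumes the range in which harm could appear. Illuminated controls correspond to the scrubbed skin, and preference to the intact surface: once it is gone, disruptive stimulation looks harmless. Choosing a better zero, which works for EZH2, cannot restore it.

Light during the delay and test can bring opsin-free mice to chance, 50%, probably through visual distraction, although sample-phase light leaves preference intact. The evidence is limited, but a 65% baseline cannot be assumed across phases. Test controls against 50% before comparing groups. If both groups are at chance, report a failed assay that shows neither spared nor impaired retrieval. Before repeating it, pilot tethered, opsin-free mice with no light, sample-phase light and the intended schedule, and proceed only if the last clearly exceeds chance.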